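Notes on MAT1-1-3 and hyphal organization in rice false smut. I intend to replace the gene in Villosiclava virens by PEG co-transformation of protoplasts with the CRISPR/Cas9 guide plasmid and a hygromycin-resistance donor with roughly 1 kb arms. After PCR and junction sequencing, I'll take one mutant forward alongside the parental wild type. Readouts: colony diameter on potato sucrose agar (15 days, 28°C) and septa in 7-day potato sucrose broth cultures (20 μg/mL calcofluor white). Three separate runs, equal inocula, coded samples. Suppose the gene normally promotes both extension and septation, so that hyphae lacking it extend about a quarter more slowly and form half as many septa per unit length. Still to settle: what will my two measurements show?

On agar, extension at the colony edge accumulates directly into diameter. The inoculum plug and any initial lag dilute the difference a little, but 15 days should leave it obvious, and this slow-growing fungus is unlikely to reach the plate edge.

In broth, septa persist once formed, and calcofluor added at harvest simply reveals them. Dense pellets will hide some, and young tips have few, so compare similar stretches of traceable hyphae and divide by measured length. Hidden septa would have to be strongly strain-biased to erase a twofold difference.

Your single mutant could also carry an off-target cut, a protoplast-derived change or a marker effect. To change the outcome, that would have to substantially mimic or offset these particular traits. This is unlikely with a specific guide and a routine hygromycin cassette, although complementation or a second isolate would secure the attribution.

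You should see mutant colonies about three quarters of the wild-type diameter after subtracting the plug, and about half as many septa per unit length, giving compartments roughly twice as long. Slower extension won't cancel the septation defect, because your supposed halving is already expressed per length. Both measurements should show the phenotype as planned.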